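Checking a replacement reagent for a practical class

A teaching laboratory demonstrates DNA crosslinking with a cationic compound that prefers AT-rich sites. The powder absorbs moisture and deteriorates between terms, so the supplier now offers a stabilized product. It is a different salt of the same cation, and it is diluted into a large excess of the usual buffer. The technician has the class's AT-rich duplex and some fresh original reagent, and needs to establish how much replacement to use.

The usual check is a titration on the established target, whose weakness is that it cannot reveal a changed site preference. That matters when stabilization removes a recognition group. Such a group may both secure the target and exclude other sites, and limited evidence indicates that losing it can reverse their order.

In this case, both powders release the same DNA-binding cation. Every recognition group remains, and the buffer swamps the new counterion. The ordinary titration is therefore sufficient.

Prepare equimolar stocks, allowing for the different formula weights. Treat the class duplex with serial dilutions of each, keeping time, temperature and pH constant, and include a tube without reagent. Resolve the samples on a denaturing gel. For each lane, express the crosslinked band as a fraction of the crosslinked and free bands combined. Select a concentration that gives students two clearly visible bands, and repeat it once before the class. The existing duplex remains a suitable positive control, and no survey of other sequences is needed.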